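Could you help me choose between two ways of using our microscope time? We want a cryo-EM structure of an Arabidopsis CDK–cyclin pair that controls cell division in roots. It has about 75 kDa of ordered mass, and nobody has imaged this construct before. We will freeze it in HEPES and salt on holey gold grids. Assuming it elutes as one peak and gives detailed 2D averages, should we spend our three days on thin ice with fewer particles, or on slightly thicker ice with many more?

Put off that choice until you know which views each provides. One small human CDK–cyclin complex can show extreme preferred orientation on conventional grids. Your plant pair has a different surface, so this is only a risk, but neither a single peak nor detailed averages excludes it. Missing views can smear a map however good the ice is.

Record at least 500 movies in each kind of ice, with live 2D classification and 3D refinement. Inspect the angular distributions and directional Fourier shell correlation. These few hours can save your three days. If both cover Fourier space, favor the thin ice for its contrast. If only one does, use that one.

If both leave gaps, freeze one batch with and without 200 µM of the 21-residue "cryo-peptide" published for CDK11B–cyclin L2–SAP30BP, making at least two grids of each. Its benefit is unproven, so compare about 500 movies per grid in similar ice at equal particle numbers. Collect on whichever gives adequate coverage, preferring plain buffer. If neither does, try detergent, a support film or tilting.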